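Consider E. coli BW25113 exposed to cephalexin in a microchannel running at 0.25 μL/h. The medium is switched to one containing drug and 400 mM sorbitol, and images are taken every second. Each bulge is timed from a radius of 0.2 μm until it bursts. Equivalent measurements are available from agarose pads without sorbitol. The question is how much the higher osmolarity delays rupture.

Subtracting the pad lifetime would assign to sorbitol any delay caused by flow. To see why, start with bulge tension, pR/2, for turgor pressure p and radius R. As the wall defect widens, R rises until the membrane fails, usually within a few minutes on pads. If flow detaches the bulge first, R stops rising and the bulge persists.

With a detached fraction f, the mean lifetime is therefore

T = (1 − f) × T(attached) + f × T(detached).

Thus flow can raise T through f without any osmolyte. Matching the device, flow, drug and switch gives the appropriate contrast:

Sorbitol effect = T(flow with sorbitol) − T(flow alone).

Since f may differ between arms, count detachments, identified by gaps or independent movement, as a competing outcome. Report f and lifetimes with and without them. T(attached) alone is biased because longer survivors detach more often. Censor lost or unfinished tracks, and compare survival curves when these occur.

Detachment's share of the delay remains uncertain, so check whether long radius traces level off after separation.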